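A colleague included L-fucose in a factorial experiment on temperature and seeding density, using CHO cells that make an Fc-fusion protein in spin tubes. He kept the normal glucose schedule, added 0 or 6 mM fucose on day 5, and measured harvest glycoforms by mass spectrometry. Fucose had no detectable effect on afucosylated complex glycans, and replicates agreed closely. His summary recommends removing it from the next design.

The recommendation is premature. A small addition over full glucose can hide a useful sugar, however good the replication. He should record "inactive as a bolus" and repeat with fucose replacing 8, 17, 33 and 67% of the glucose mass at every feed from day 4, against glucose-only controls. He should watch residual glucose and take the lowest effective share with acceptable titer.

Replacement has not helped in every laboratory, and its advantage could reflect dose or timing as well as ratio. Tubes given identical fucose doses and timing over full glucose would let him check.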